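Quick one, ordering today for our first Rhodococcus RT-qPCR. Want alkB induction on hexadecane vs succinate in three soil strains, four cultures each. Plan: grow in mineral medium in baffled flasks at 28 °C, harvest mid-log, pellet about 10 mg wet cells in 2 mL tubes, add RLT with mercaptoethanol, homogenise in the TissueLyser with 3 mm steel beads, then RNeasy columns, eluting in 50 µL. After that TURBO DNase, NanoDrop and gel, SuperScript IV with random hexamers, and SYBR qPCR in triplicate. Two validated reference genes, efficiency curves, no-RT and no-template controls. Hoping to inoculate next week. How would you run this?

Your downstream steps cover the usual qPCR risks. TURBO DNase and no-RT controls address genomic DNA, while SuperScript IV with random hexamers suits GC-rich bacterial RNA. Rhodococcus often carries several alkB homologues, so the result will apply to whichever your primers recognise, but that does not undermine the comparison within each strain.

Lysis is more worrying. Rhodococcus has a tough, mycolic acid-rich envelope that RLT alone opens poorly. Steel beads of 3 mm break up tissue well but provide too few effective contacts to rupture cells around a micrometre across. The likely outcome is very little RNA, discovered only after the cultures are spent. You might also recover enough from an easily lysed minority to obtain acceptable gels and reference gene signals. Since growth on hexadecane alters the envelope, that minority could differ between conditions, and normalisation would not correct for its different physiology.

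Harvesting could introduce a similar bias. Alkane-grown Rhodococcus often sticks to oil droplets and forms buoyant clumps, so centrifugation can leave the cells most actively using hexadecane in a surface layer that gets discarded. The pellet could then give clean RNA while misrepresenting induction. How much floats depends on the strain, which could also distort your comparison of the three. Traces of hexadecane reaching the column concern me less, because the washes should remove them.

I would run it with two changes. First, order 0.1 mm zirconia/silica beads instead of steel, and beat in RLT with mercaptoethanol for roughly five minutes in total at 30 Hz, cooling between bursts. Second, harvest both conditions by rapid vacuum filtration of well-mixed culture, transferring the collected cells straight into the lysis tubes so that floating biomass is included. I am very confident that the steel beads risk poor lysis, and moderately confident that pelleting would lose relevant cells in at least one strain. Neither change should delay next week's inoculation.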